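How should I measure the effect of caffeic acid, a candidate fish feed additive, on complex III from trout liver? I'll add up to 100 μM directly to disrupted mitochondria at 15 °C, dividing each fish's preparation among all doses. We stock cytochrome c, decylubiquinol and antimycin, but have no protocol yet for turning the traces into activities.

Fish vary in mitochondrial content, but each of yours supplies its own control, so that is covered. The harder problem is separating enzyme from background when the test substance may join in the measured reaction. Subtracting an inhibited sample assumes that inhibition leaves the background alone, and a rival for the substrates can make that untrue.

Caffeic acid is a reducing phenolic, so it might enlarge the antimycin blank and look like a mitochondrial poison. For trout this is only a suspicion. It comes from resveratrol in brain mitochondria, where a probable side reaction can push up the insensitive rate while the total stays level, lowering calculated activity despite dose-matched blanks.

Take initial slopes with and without antimycin at every dose, and graph both alongside their difference on one absolute scale. Put confidence intervals on the changes from each fish's vehicle. A total that sinks while the blank stays flat favours inhibition, whereas a blank rising towards a steady total suggests interference. In the second case, run mitochondria-free controls and check oxygen uptake before blaming the enzyme.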